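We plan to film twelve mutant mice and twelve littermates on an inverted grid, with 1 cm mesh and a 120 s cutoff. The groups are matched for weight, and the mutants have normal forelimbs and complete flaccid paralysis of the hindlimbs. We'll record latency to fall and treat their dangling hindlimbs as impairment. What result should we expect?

Heavier mice tend to drop sooner, but your weight matching takes care of that.

You are also reading lost support as lost ability, which can mislead when an animal has the option of holding on. Spare capacity probably lets it take liberties. Healthy mice sometimes hang by their forelimbs while climbing, whereas ataxic mice that are still strong keep their hindpaws attached, so counting releases as faults can reverse their ranking.

That reversal requires the impaired animals to be able to grip with their hindpaws, and yours cannot. Their dangling is the paralysis itself. Expect it throughout each hang, probably with earlier falls because two limbs carry all the weight. Describe it as impairment, and compare latencies as planned.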